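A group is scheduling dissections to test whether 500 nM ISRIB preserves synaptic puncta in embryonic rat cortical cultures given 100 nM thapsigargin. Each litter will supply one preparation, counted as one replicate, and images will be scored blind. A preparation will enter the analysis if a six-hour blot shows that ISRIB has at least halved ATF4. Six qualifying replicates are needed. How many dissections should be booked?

Pseudoreplication is the familiar danger in such designs, but each litter is correctly counted only once.

The number depends instead on the inclusion rule, which accepts one downstream marker as proof that a treatment worked. If that marker is uncoupled from the drug's other effects in the chosen cells, sound experiments fail the test systematically. More replicates cannot cure this, and the few that pass may be atypical.

In these neurons, ISRIB can partly restore translation with little reduction in ATF4, so nearly every preparation could be excluded. Because it does suppress ATF4 in non-neuronal cells, the rule might even favour the cultures richest in glia. The neuronal behaviour is unexplained and not consistent across laboratories, so it must be checked locally.

Book a pilot before fixing the schedule, since ATF4 alone is an unsafe criterion for ISRIB activity in neurons. Include vehicle, thapsigargin, thapsigargin with ISRIB, and thapsigargin with the PERK inhibitor GSK2606414 at 2 µM, which should suppress ATF4. Verify the ISRIB stock in HEK293 cells. Measure nuclear ATF4 in MAP2-positive cells, and assess neuronal translation at five hours with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, including a cycloheximide control.

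For each readout, calculate the fraction reversed as (stressor − stressor with drug)/(stressor − vehicle). If ISRIB partly reverses translational repression but scarcely reverses ATF4, base the inclusion rule on translation. Then book six dissections plus the usual allowance for failed cultures.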